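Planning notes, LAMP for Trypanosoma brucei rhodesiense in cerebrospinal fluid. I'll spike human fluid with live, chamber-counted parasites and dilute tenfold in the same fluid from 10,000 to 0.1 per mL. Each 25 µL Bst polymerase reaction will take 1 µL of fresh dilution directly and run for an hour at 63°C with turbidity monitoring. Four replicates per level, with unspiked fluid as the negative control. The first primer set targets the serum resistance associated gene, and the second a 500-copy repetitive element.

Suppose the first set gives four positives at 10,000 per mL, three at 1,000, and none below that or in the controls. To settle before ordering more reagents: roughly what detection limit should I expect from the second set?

Let's start with what enters the tube. With 1 µL, we deliver an average of ten parasites at 10,000 per mL, one at 1,000, and 0.1 at 100. The chances of getting at least one are essentially 100%, 63% and 10%. Our four, three and zero positives fit that pattern, so the first set already detects about every parasite it receives.

We might hope that 500 copies would lower the limit 500-fold, but we are diluting live cells, and those copies travel together. At 100 per mL, about nine tubes in ten receive no parasite and hence no repeats. DNA from damaged cells could add some positives at lower levels, but we can't rely on that in fresh dilutions.

So we should expect about the same limit: frequent positives at 1,000 per mL and consistent positives at 10,000 among the levels tested, with 95% detection at roughly 3,000. The second set may simply turn positive sooner. To benefit from the repeats, we need to lyse a larger volume and disperse its DNA before taking the aliquot, or concentrate the parasites first. We should order with that change in mind.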